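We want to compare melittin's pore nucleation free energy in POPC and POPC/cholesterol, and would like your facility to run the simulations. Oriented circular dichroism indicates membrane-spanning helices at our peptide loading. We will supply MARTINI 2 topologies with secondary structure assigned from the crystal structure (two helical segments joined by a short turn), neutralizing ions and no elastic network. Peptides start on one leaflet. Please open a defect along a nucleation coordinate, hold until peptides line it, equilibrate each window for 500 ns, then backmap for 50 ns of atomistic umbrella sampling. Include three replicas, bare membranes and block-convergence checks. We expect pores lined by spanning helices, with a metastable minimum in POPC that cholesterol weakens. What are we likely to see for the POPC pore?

The sampling design is careful. Holding the defect open gives peptides time to reach it, bare membranes isolate their contribution, and replicas and block checks will expose drift. These measures cannot, however, establish that the peptides have the right shape.

MARTINI 2 maintains assigned secondary structure through local bonded terms. That works well for a continuous helix, whose local geometry fixes its overall shape, or for a folded protein supported by an elastic network. This melittin has neither advantage. Its two helices are joined by a turn, with no directional backbone hydrogen bonding or network to preserve the crystal's open angle.

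The starting arrangement makes that freedom consequential. Both ends carry charge and begin among the headgroups of one leaflet. Spanning requires one end to cross, whereas bending lets the middle dip into the defect while both ends stay anchored. The model's tendency to overstabilize protein contacts could further favour closing the hinge. Peptides could therefore satisfy the lining criterion as U-shaped hairpins, unlike the spanning helices indicated by dichroism.

Backmapping is unlikely to rescue this, since straightening a peptide and moving a charged end across a crowded pore should generally take much longer than 50 ns. All three replicas could look converged in the same trapped state. Nor should the error cancel between membranes, because cholesterol changes the thickness and packing that the peptide must accommodate.

I would therefore expect a lipid-lined POPC pore with many bent, nonspanning peptides at its rim, and a metastable minimum that is shallow or absent, although this remains a prediction, and results on such hinge trapping differ between laboratories.

Before production, I recommend a POPC pilot with the interhelical angle restrained near its crystal value during the coarse-grained stage, then released after backmapping. Proceed to the cholesterol comparison once terminal positions confirm that spanning helices form and persist atomistically.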